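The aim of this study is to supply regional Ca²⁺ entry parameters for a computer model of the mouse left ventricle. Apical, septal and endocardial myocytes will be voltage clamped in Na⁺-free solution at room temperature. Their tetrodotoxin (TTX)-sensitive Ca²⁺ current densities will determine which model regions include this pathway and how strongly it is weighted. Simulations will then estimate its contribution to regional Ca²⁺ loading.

A model fitted hastily to recordings with a conventional Cs⁺ pipette would give the apex no Ca²⁺ entry by this route, although the apex has it. With external Na⁺ removed, Cs⁺ exits through cardiac Na⁺ channels. That efflux is TTX-sensitive, so it stays in the difference trace, where it overwhelms apical Ca²⁺ influx. Septum and endocardium retain inward current at the more negative steps, but their weights could also be too low.

Parameters will therefore be obtained as follows.

1. Every pipette will contain impermeant N-methyl-D-glucamine (NMDG⁺) in place of Cs⁺. This is the principal inclusion requirement. The solution will be 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl/Tris base. K⁺ is excluded because it too carries outward current.
2. The bath will contain 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, brought to pH 7.4 in the same way. It will have no Na⁺, Cs⁺ or K⁺ to contribute inward current. Neither solution will vary between regions.
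3. Cells will be held at −100 mV and stepped to test potentials between −90 and −25 mV, before and during exposure to 10 µM TTX.
4. Density will be calculated as the peak of the control-minus-TTX trace divided by cell capacitance.
5. Each regional weight will be that region's mean density divided by the septal mean at the same voltage.

Recovery of inward current with NMDG⁺ is established for mouse apex at room temperature, and we will extend the solution to the other regions to keep them comparable. We will not derive a correction factor for Cs⁺ recordings. The recipe also drops ingredients such as tetraethylammonium and glutamate, so the current gained need not equal the current hidden. Only NMDG⁺ recordings will enter the model.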